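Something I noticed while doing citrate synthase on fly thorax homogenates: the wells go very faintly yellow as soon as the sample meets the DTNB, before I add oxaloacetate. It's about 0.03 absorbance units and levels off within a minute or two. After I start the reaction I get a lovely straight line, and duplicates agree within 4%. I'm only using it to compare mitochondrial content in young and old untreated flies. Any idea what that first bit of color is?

That's almost certainly free thiols in your homogenate, mainly glutathione and protein cysteines, reacting with the DTNB. They release the same yellow product as the CoA from citrate synthase does, but there's only a small, fixed supply, so the color levels off once they're used up.

Nothing is wrong. An offset of 0.03 doesn't affect the slope you measure afterward, even if it differs between young and old flies, and your straight lines and close duplicates show the assay is behaving well. Just let the baseline flatten for about three minutes before adding oxaloacetate, and carry on as you are.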